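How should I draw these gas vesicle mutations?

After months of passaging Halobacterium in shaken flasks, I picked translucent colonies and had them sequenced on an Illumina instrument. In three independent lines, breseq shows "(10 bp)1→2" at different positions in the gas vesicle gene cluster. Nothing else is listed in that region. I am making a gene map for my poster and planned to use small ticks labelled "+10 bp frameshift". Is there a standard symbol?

Draw them as probable insertion sequence insertions, marked unconfirmed until you check. Ten bases fits the target duplications that Halobacterium elements create, and breseq can show that duplication while omitting the entire element between the copies. Your ticks could therefore understate the change about a hundredfold.

Real tandem duplications also occur, so look for clipped reads entering opposite element ends from the two flanks. Alternatively, run flanking PCR beside the ancestor, allowing extension for several kilobases. An element typically adds 0.5–2 kb, whereas ten bases barely shifts the band.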